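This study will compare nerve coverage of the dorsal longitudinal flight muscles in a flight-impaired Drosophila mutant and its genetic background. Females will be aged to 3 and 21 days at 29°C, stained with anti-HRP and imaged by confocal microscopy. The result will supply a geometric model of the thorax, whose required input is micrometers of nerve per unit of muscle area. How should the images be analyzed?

The outcome will be traced nerve length divided by the muscle area sampled.

Length misleads when it stands in for synaptic health. In females of several flight-impaired mutant lines, it holds or increases with age even as a smaller fraction of nerve terminal swellings carries synaptic markers. Here, however, the model requires nerve coverage itself. Anti-HRP labels neuronal membrane, and a branch contributes the same length whatever synaptic proteins it contains. Tracing alone measures the required quantity.

We will image the same region of anterior fiber D in every fly, holding stack depth, magnification and acquisition settings constant. An analyst unaware of age and genotype will trace all labeled branches and measure the muscle area in the field. Each fly will contribute one value.

We will estimate the effects of age, genotype and their interaction, allowing for change in either direction. The four group means and their confidence intervals will be reported as nerve coverage and entered directly into the model.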